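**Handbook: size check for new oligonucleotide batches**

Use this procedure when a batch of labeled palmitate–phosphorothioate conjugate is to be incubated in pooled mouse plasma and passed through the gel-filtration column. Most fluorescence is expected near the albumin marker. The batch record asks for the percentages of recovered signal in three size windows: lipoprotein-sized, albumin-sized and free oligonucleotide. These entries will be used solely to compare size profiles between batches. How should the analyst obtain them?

Read the answer directly from elution position. Extra work is needed when a conclusion names the carrier, because an albumin-sized peak can persist even in albumin-knockout mouse plasma. This record asks only for the sizes of recovered material, and those entries are the same whichever protein holds the conjugate.

1. Run size standards and a lipoprotein reference, so that the windows reflect the column's current performance.
2. Inject the conjugate in buffer to locate free oligonucleotide and confirm that its window is separate.
3. Inject unspiked plasma, since its own fluorescence must be subtracted.
4. Incubate and run the new and reference batches at equal concentrations in the same plasma pool. This keeps sample differences from appearing as batch differences.
5. Divide each window's corrected area by the total corrected area and multiply by 100. This gives the percentage of recovered signal that the form requests.

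Enter the three percentages under their size headings and assess the batch against the usual acceptance limits.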